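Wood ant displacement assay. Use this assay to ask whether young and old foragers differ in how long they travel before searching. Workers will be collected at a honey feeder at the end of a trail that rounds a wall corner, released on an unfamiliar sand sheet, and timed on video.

1. Film beyond the second turn. Veromessor pergandei displaced from L-shaped trails turn roughly onto the next leg's bearing before scattering, which is reason to check wood ants.
2. Divide tracks at turns over 60° held for at least 20 cm, so each stretch has its own heading.
3. Check post-turn headings for clustering with a Rayleigh test, then compare them with the trail's inbound bearings. Use direction, because a route-matching turn may come early.
4. Count matching stretches as travel. Stop the clock where scatter or return towards release begins, since that indicates probable search.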